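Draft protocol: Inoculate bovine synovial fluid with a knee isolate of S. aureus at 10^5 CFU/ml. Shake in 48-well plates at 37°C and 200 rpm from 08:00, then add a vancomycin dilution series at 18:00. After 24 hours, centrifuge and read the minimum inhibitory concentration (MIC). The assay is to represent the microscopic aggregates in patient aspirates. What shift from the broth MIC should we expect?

Comments: The aim specifies a structure, while the method specifies only a waiting time. Anything that keeps growing can pass through the intended state before treatment arrives, and the measurement then carries the wrong label.

Here the wait is ten hours. Such cultures can reach 5–30 µm aggregates at about 6 hours and visible clumps by about 9, so you may report a clump MIC as a microscopic one. For orientation, synovial fluid raises MICs about 4- to 32-fold, and microscopic aggregates typically add another 4- to 16-fold. Clumps also occur in joints but may respond differently, and a high MIC won't reveal which you had. Let the target size decide when the drug goes in:

1. Pilot this isolate and fluid lot in the 48-well plates, since findings vary between labs. Look for clumps from the first hour, and image with SYTO 9 before, at and after 6 hours.
2. Add an equal volume of double-strength vancomycin in synovial fluid when most cells lie in 5–30 µm aggregates.
3. If clumps are already visible, restart with a shorter incubation.
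4. Before extending the claim to joint aggregates generally, test a second plate dosed after clumps appear.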